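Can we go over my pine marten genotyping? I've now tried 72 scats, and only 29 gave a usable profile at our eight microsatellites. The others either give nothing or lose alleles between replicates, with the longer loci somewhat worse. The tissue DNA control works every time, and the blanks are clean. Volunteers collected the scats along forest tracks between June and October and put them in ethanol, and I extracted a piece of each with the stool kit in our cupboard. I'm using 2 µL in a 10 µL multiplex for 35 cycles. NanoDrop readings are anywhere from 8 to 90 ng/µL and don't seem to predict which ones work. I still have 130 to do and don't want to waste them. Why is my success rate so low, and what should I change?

My best bet is scarce, degraded marten DNA, which fits the dropout and poorer long loci. Your 40% isn't unusual for summer scats of unknown age. NanoDrop mostly measures bacterial and food DNA, so ignore it. Inhibition is next likeliest, and some complete failures may be fox scats, which even experienced surveyors mistake for marten.

Before extracting more, take a dozen failures and four successes and run them neat, at 1:5, and spiked with a little tissue DNA, alongside the spike alone. Improvement on dilution or a suppressed spike means inhibition, so clean up those extracts or use less scat. If the spike works but the sample doesn't, template is limiting. Run a short mitochondrial species assay too, to exclude other carnivores.

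For extraction, let the ethanol evaporate and shave about 200 mg from the outer surface, where the gut cells are, since a chunk is mostly diet. Use a protocol for host DNA with proteinase K digestion, and elute in 50 to 75 µL. Check the cupboard kit's age and that ethanol was added to the washes. Compare this with your current method on leftover material from ten scats, adding a fresh kit if yours is doubtful. Meanwhile, keep the other 130 at minus 20 °C, well covered in ethanol.

For PCR, use an inhibitor-tolerant multiplex mix with about 0.4 µg/µL BSA and 40 cycles. If there's no inhibition, try 5 µL of extract in 20 µL. Dilute your tissue control to about 50 to 100 pg per reaction so that it reveals poor sensitivity. Screen each extract in duplicate at two short loci, then give those that pass at least three full replicates, accepting heterozygote alleles seen twice and homozygotes seen three times.

If success stays low, move to amplicons under about 150 bp or a SNP panel. For future collections, clearing tracks and revisiting within a few days, ideally in cool weather, will probably help most.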